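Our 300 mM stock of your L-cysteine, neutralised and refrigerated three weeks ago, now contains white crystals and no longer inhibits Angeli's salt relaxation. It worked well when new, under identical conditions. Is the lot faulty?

The lot is very unlikely to be faulty, given that it worked when new. Your stock has almost certainly oxidised to cystine, which is poorly soluble at neutral pH and forms white crystals. Cystine has no free thiol to trap nitroxyl, and refrigeration does not prevent this oxidation over three weeks.

Please discard the solution, as warming or filtering will not restore it. Make a fresh 300 mM stock at 36.3 mg/mL for the free base, or 52.7 mg/mL for the hydrochloride monohydrate. Neutralise the hydrochloride only just before use, keep the stock capped on ice and use it within a few hours. Preweighed dry portions make this quick. Add it at 1:100 for 3 mM, three to five minutes before the Angeli's salt.

Fresh solution from the same bottle should restore the inhibition. If it does not, check its free thiol content with Ellman's reagent and send us the result and lot number.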